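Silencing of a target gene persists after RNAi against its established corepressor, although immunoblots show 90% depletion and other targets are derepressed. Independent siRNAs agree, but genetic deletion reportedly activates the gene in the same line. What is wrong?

Probably nothing is wrong with the experiment. The likeliest explanation is that the remaining 10% of the corepressor is enough to silence this gene. Targets differ in dose sensitivity, and a locus that recruits the protein strongly can keep it while weaker sites lose it, which an immunoblot won't reveal. Your derepressed targets show that depletion passed their thresholds, and agreement between siRNAs is expected if they leave similar amounts behind.

The next possibility is time. A knockdown lasts a few days, whereas a knockout has usually divided for weeks, long enough to lose repressive histone marks or DNA methylation. Less likely, the reported activation reflects a clonal quirk, an indirect adaptation, or culture conditions that supply an activator your cells lack.

The most direct test is to delete the corepressor gene in your own cells. Deliver Cas9 RNPs with two independent guides, keep the cells as pools alongside a control guide, and measure protein and target RNA at about days 4, 7 and 14. Include one responsive target as a positive control, and track editing over time because null cells may be outgrown. Activation as soon as the protein disappears favors a dose threshold, while a long lag suggests chromatin memory or an indirect effect. Meanwhile, ChIP-qPCR in your existing knockdown can show whether the corepressor stays at the silent gene while leaving the responsive ones. Compare with non-targeting siRNA, include IgG and total histone controls, and measure a mark it regulates, such as histone acetylation if it recruits a deacetylase. Retained binding with an unchanged mark points to residual activity at that gene.

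If a verified knockout remains silent, request the published cells and their parental line, match the culture conditions, and see whether restoring the corepressor restores silencing. If deletion makes the cells sick, an endogenous degron tag usually gives deeper and faster depletion than RNAi. For now, your result shows that silencing tolerates 90% depletion of total protein over this period, which is compatible with the corepressor being required.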